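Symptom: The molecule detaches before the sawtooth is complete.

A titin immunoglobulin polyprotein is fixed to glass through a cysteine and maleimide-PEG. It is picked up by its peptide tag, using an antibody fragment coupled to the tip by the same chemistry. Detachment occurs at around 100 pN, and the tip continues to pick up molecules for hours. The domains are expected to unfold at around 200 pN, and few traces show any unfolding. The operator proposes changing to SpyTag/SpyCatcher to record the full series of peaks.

Make the change to covalent pickup, and keep the existing anchors.

Such a swap can backfire when the outgoing handle is strong enough to test maleimide-thiol linkages at nanonewton loads. There, repeated reversible pulls are thought to strengthen the anchors by ring-opening hydrolysis, an advantage that a once-pulled covalent tether lacks. Here, release occurs near 100 pN, far below the failure force of even a fresh adduct. The antibody's grip is the limit, and replacing it should raise the detachment force well past what titin needs.

Couple SpyCatcher to the tip and put SpyTag at the free end of the polyprotein. Keep a soft, calibrated cantilever suited to a few hundred piconewtons, and retract far enough to extend every domain. Accept single tethers showing the expected number and spacing of peaks before the final rupture. No alkaline treatment or pre-stretching is called for.

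Pickup will become less frequent as SpyCatcher molecules are used up, so prepare spare tips.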